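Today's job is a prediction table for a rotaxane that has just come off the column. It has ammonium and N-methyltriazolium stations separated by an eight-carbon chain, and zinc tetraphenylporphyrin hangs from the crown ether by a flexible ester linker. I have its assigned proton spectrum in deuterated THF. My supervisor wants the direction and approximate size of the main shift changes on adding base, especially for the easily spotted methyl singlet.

I am tempted to draw the axle straight and copy the upfield methyl change from simple shuttles. But what can this porphyrin reach? Eight flexible carbons will not keep it from the triazolium. The dication is probably the more compact state, with the porphyrin already shielding that vacant station. Once base sends the crown there, the fold should loosen, costing the methyl more shielding than the crown supplies.

So I will enter about +0.6 ppm, downfield, for N–CH₃.

I need separate evidence of ring position. My entries are about +1.5 ppm for the triazolium C–H, +0.7 ppm for the CH₂ next to it, and −1.2 ppm for the CH₂ groups flanking the ammonium. If those appear, the ring has moved.

I trust the methyl's direction more than the number, and the folding picture comes mostly from implicit-solvent modeling. I will ask to switch the porphyrin-free analogue, which should go upfield, and watch for changes of 0.1–0.4 ppm far from both stations, which would support folding.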